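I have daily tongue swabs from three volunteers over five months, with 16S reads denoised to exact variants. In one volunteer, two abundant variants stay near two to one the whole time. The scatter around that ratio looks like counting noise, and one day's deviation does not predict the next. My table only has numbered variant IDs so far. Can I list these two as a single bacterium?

Identify both sequences and look for them in whole genomes before you combine them. Your pattern fits two gene copies in one cell, but it also fits two organisms that occupy the same patch of tongue or depend on each other. Residuals without memory cannot separate those explanations.

Confirm that the correlation appears in both counts and proportions. Assign taxonomy with an oral reference such as the Human Oral Microbiome Database, and align the variants to each other. Then BLAST both against genomes of both assigned taxa and their near relatives, recording each variant's best full-length hit in each genome.

Exact hits at separate loci in one genome justify a single entry. In that case, check that the copy ratio is near two to one and that neither variant is ever abundant alone.

If each variant fits a different taxon and is far from the other's copies, list two bacteria, however steady the ratio. For scale, copies within a genome usually differ by about 1% or less. If the variants are close but no genome holds both, report both possible counts.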